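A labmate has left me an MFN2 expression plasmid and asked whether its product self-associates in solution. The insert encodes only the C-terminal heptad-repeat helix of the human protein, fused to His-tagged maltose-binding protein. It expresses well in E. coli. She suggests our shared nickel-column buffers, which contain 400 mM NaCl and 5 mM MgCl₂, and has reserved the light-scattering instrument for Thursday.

Most people would simply use the shared buffers, and I see no reason to differ. I would hesitate with a truncated MFN2 that included the GTPase domain, since that carries bacterial nucleotide through such a purification and arrives largely dimerized. Emptying it takes molar salt early on and no magnesium before gel filtration.

This insert is just the helix, so there is no nucleotide pocket to empty. I'll run the ordinary purification and measure the mass at several concentrations, with maltose-binding protein alone as my control.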